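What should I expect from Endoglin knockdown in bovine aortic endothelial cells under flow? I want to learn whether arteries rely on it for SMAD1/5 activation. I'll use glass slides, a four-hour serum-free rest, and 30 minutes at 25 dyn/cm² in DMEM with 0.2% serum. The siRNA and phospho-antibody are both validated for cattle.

Best answer: People will ask about species cross-reactivity, but your validation deals with that. The catch is that you're removing a helper after making its job unusually hard. A system short of raw material leans on whatever concentrates it, and may stop doing so once supplies return.

Endoglin helps cells capture serum BMP9, and you'll have very little. I'd expect weaker induction, which you could mistake for an arterial requirement. That's an extrapolation from human umbilical vein cells, where knockdown blunts the 30-minute signal in 0.2% serum, probably through ligand scarcity. In 20%, it does nothing detectable at 30 minutes and boosts pSMAD1/5 at 24 hours.

To see whether bovine cells agree, skip the rest and use 20% serum for your main experiment, static slides included. Lyse at both times under low and high shear, stepping up gradually for long high-shear runs. Keep your starved version alongside, with and without added BMP9, since serum changes many things. Say that the response normally relies on Endoglin only if the loss also appears in 20% serum.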